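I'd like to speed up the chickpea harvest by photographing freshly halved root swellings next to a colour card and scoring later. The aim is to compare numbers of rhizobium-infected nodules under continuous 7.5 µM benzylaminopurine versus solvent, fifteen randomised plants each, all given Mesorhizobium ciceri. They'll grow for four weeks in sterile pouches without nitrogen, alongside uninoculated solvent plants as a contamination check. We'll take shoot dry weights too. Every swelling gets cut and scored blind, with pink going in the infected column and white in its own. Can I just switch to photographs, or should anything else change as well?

A freshly cut face photographed under steady light beside a colour card should preserve the distinction between pink and white. There is little time for the pigment to brown, and coded images are easy to score blind. The camera is unlikely to lose much that the eye would catch.

But would either be counting infected nodules? Benzylaminopurine is a cytokinin, and cytokinin signalling can initiate nodule-like growths on legume roots without any rhizobia. Four weeks of continuous exposure could therefore produce empty swellings specifically in the treated group.

If those all stay white, doesn't the separate column deal with them? Only if colour tracks infection equally well in both groups. Pink normally indicates leghaemoglobin in a mature nodule, so a young or arrested nodule can be infected and still white. If the hormone delays maturation, you would record less infection even where there was just as much. Cytokinin can also promote anthocyanin and other phenolic pigments, creating a risk that empty swellings look pinkish. Either error would follow the treatment, and blinding and randomisation would leave it intact.

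Would anything already planned reveal this? The uninoculated plants receive only solvent, so they could be perfectly clean while saying nothing about what the hormone produces alone. Shoot weight cannot settle it either, because cytokinin affects growth directly. Once the roots are discarded, photographs will offer no way to establish what was inside.

So switch to photographs, with two additions. First, grow some uninoculated plants in 7.5 µM benzylaminopurine and mix their images into the blind scoring. Any pink swellings there would mean that colour alone cannot be trusted to report infection by your inoculum.

Second, fix one half of each swelling, keyed to its photograph, and section a sample of pink and white ones from several plants in each group, looking for cells filled with bacteria. If colour matches infection and the hormone-only plants yield no pink swellings, use the photographic counts. Otherwise, count infection from the fixed halves and report colour as a separate trait.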